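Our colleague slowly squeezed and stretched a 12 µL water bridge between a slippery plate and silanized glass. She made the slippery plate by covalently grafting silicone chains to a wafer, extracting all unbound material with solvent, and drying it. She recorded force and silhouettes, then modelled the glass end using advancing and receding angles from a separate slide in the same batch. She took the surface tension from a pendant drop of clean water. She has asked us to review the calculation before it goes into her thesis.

Her approach is appropriate. Separately measured angles become unreliable when the opposite plate holds mobile oil, as an infused texture does. That oil can travel over the bridge and form a pinning ridge on a solid that it only partly wets, widening the angle range considerably.

Her plate is slippery because of chains bonded to the wafer, and she removed the unbound material. There is no liquid reservoir to cloak the water or supply a ridge. The glass therefore keeps its ordinary wetting properties, and the tension of clean water is the right input.

She should continue to hold the glass contact radius fixed while the angle lies between the receding and advancing values. The line can move inward at the receding angle and outward at the advancing angle. If the grafted plate has less hysteresis, it may take up most of the movement, so the glass need not reach either limit. After the routine comparison of calculated and measured forces, the analysis can go in as written.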